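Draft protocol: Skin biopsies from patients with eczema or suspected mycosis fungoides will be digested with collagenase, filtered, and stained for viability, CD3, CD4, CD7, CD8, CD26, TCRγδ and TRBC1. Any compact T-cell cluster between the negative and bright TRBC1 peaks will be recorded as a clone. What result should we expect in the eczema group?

Comments: The rule takes similar brightness as proof of common ancestry. But when only one of two alternatives is stained, cells that fall between yes and no may belong to either, however closely they bunch.

TRBC1-only staining commonly produces unexplained dim subsets without T-cell malignancy. I suspect digested skin will too, though I can't predict how often. Some eczema biopsies would then be scored falsely as clonal. Dimness alone neither establishes nor excludes a clone, so amend the protocol:

1. Add TRBC2 to the tube, and confirm that background T cells still separate clearly after digestion.
2. Gate suspect αβ cells on other markers, collecting at least 200.
3. Require over 85% of one isoform, verifying this cutoff on benign skin.
4. Record dim subsets lacking this assessment as indeterminate.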